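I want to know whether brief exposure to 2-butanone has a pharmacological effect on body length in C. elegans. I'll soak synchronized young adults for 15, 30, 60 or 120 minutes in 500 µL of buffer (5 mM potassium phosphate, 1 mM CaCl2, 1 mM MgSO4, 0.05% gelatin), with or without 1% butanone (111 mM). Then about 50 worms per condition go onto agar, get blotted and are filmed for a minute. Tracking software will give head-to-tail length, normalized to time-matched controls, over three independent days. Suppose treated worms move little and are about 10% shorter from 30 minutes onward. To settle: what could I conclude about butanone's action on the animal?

At 111 mM, we should first ask whether the worms could simply be losing water. Our buffer is roughly 15 mOsm, and butanone raises it to about 125, against very roughly 300 inside the animal. Shrinking uniformly by 10% in length would mean losing about 27% of body volume, yet the bath remains hypotonic. Butanone is also small, uncharged and membrane-permeant, so it should equilibrate within minutes and exert little sustained osmotic pull. That cannot reasonably explain shortening from 30 to 120 minutes.

Does the dose hold up? We have about 55 µmol in 500 µL, while 50 worms occupy roughly 0.2 µL, so uptake cannot deplete it. In a capped tube, a millilitre of headspace takes less than 1%. Butanone will start leaving the worms on agar, so we should keep the delay before filming short and constant, but recovery would tend to reduce the difference. Time-matched controls cover soaking, starvation and blotting.

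Then we ask what kind of action shortens a nearly motionless worm. Length reflects longitudinal muscle pulling against a pressurized body and elastic cuticle. Relaxation tends to lengthen the animal, whereas contraction on both sides, as with levamisole, shortens and immobilizes it, and 10% is a plausible size for that. Our dose is high enough for general solvent effects on excitable cells, and injured or dying worms can also contract. Watching for recovery on food would tell us how severe the action is, although either outcome would still be an effect of butanone.

We could conclude that 1% butanone acts on the animal to reduce movement and shorten it by about 10%, reaching a plateau by 30 minutes, most likely through sustained body-wall muscle contraction. That supports a pharmacological effect in the broad sense, while leaving open its reversibility and whether the target is neuronal or muscular.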